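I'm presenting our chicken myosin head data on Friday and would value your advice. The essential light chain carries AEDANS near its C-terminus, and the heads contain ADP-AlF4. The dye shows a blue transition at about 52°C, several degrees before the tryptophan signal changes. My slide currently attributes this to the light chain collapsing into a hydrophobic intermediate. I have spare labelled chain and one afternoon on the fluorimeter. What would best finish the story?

Spend the afternoon on that spare chain. It can emit bluer free than bound, so your shift need not involve any collapse. Using 365 nm excitation and matched buffer, overlay its spectrum on that of unheated heads. Then follow its I450/I535 through your usual ramp.

If it is already bluer and shows no transition, change the slide to "probable light-chain release as the regulatory domain melts", without claiming which comes first. The direction isn't established for every site, and if the two spectra coincide, you will need an explanation beyond release alone.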